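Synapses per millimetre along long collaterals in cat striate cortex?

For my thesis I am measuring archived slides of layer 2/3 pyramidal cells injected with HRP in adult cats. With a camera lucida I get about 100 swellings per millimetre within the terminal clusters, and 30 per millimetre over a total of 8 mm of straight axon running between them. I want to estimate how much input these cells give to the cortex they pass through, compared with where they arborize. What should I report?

A swelling between clusters has only a little better than an even chance of being a synapse in these cells, whereas one inside a cluster almost always is. The nonsynaptic ones contain mitochondria but no vesicles, and you cannot reliably pick them out with a camera lucida. Taken at face value, your counts would overstate input to the intervening cortex by a factor of about 1.8.

1. Keep your two categories apart, defining clusters as branched and bouton-rich, and links as straight and sparsely beaded. Give the sizes of the swellings and the smallest you accepted, as the conversion probably shifts with how many tiny ones you include.

2. Multiply each category by its own synaptic fraction, using about 1 for clusters and 0.55 for links. This is the step that matters most. Your densities become roughly 100 and 16.5 synapses per millimetre, so the contrast is about sixfold instead of just over threefold. Your 240 linking swellings represent about 130 synapses. Do not exempt unmyelinated links, since the deficit has not been shown to depend on myelin.

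3. Show what happens with linking fractions of 0.4 and 0.7. You get 12 to 21 synapses per millimetre, or 96 to 168 altogether. Add that the calibration is slender and the true range could be broader.

4. If any tissue is suitable for electron microscopy, test the fractions. Mark swellings under the light microscope first, covering both categories, several cells and your full size range. Section through each entirely and look for vesicles and a postsynaptic density. Divide the positives by everything you examined, and inspect each cell's fraction before combining them.

5. Describe the result as fewer synapses, without implying feebler ones. Postsynaptic densities appear similar in size in both places, and counts cannot establish physiological strength.

Your preparation suits these defaults. Another species, age, cell type or label would need fresh calibration, and boutons already verified as synaptic need no correction.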